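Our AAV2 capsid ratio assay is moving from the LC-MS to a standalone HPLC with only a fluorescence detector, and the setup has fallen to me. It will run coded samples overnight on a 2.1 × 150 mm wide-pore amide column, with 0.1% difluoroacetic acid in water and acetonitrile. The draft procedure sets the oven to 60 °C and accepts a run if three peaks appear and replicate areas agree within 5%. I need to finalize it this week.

Those acceptance rules could pass a badly wrong answer. Hot amide-HILIC retains the proteins less strongly, and some VP1 gets counted as VP2. The VP1:VP2 ratio can drop by about half, putting VP2 ahead, while three peaks repeat beautifully. On this instrument I will have no masses to alert me.

My main edit is to set the oven to 25 °C. I will load at 85% acetonitrile and try 64.5% to 58.5% over 21 minutes at 0.1 mL/min, extending acquisition because cooler peaks emerge later.

That temperature has not been established across columns, so qualification will include one sample at 25, 45 and 60 °C. I will choose on VP1/VP2 resolution, check recovery and carryover, and add resolution to the acceptance rules. If warming takes from VP1 about what it gives to VP2, I am seeing overlap.

Should the pair remain merged, the procedure will require a combined VP1 plus VP2 value unless an aliquot goes back for intact mass analysis.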